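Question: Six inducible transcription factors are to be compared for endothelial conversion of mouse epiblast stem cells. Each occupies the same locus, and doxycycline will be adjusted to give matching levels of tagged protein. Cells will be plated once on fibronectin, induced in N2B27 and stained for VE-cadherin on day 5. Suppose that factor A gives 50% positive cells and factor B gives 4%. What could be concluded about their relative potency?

Model answer: Unequal expression is the obvious objection, but protein levels will be matched.

A less visible limitation is that the factors vary while their context never does. When an agent's effect depends on its context, an order found in one setting can shrink or reverse in another, and a single setting gives no warning of this.

The result would therefore show only that A outperforms B in unpassaged cultures in N2B27. Calling B intrinsically weak could underestimate it badly. In human pluripotent cells, sparse replating can raise SOX17's score roughly tenfold, while ETV2 can convert about a third of cells in LaSR basal and nearly all in plain DMEM/F12. Since the causes are unknown, these effects justify suspicion in mouse cells without predicting what B prefers.

A potency ranking requires testing every factor across base media, both with and without replating. I would compare N2B27 with LaSR basal, mTeSR and plain DMEM/F12, keeping added growth factors constant. In each, I would replate one set on day 2, starting from the human settings of about 18,000 cells/cm², laminin-511 fragment, 5 µM Y-27632 and uninterrupted doxycycline. If the original routine was holding B back, both its positive fraction and its number of converted cells should rise in at least one alternative.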